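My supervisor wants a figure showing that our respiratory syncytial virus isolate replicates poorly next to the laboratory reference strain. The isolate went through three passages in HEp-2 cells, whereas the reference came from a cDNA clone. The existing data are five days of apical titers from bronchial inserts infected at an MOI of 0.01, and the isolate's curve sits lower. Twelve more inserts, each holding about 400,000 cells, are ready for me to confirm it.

One stock has been passaged and the other came from a clone, so equal infectious units may conceal unequal loads of defective interfering particles. Those compete with intact virus and can trigger interferon. Repeating 0.01 could simply reproduce a stock effect, since that dose is not reliably low enough to escape them.

With only twelve inserts, I will use 0.001 and 0.1, in triplicate for each virus. That means 400 and 40,000 infectious units per insert. I am committing to 0.001 as the deciding comparison. Should any insert there stay uninfected, I will redo both viruses at about 0.003.

I will test log titers for a strain-by-dose interaction, treating washes as repeated measures. If the isolate trails at both doses before leveling off, the figure is justified. If it matches at 0.001 but flattens at 0.1, the preparation is probably responsible. I would then compare genome-to-infectivity ratios and rerun both doses with an independent stock. That check matters, because the suggested low dose rests on little evidence and may differ for this virus.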